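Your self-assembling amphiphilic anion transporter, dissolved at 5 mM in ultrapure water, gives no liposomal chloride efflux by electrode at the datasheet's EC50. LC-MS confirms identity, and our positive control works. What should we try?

My best bet is the aqueous stock. Some self-assembling amphiphiles give chloride efflux when added from DMSO but little or none from plain water, and LC-MS would still look normal. Mostly aqueous stocks can work in other conditions, and the reason for the difference is unclear, so check it in your own assay.

- Make a fresh 5 mM stock from solid in DMSO, or methanol if necessary. Inject it directly into stirred liposomes, ideally keeping solvent below 1%, and compare with a solvent blank and the aqueous stock at the same dose, using one vesicle batch. If no solid remains, freeze-dry an aliquot. Report the stock solvent and concentration with any EC50.
- Match the datasheet's transporter-to-lipid ratio, since electrode assays often use more lipid than fluorescence assays. Try up to ten times that loading, provided matched solvent blanks don't leak.
- Check the lipid composition and external anion. Use nitrate outside, because sulfate barely supports exchange.

If it stays inactive, mix it into the lipid film at 1 mol% (or the datasheet's loading, if higher), exchange the vesicles into sulfate, and start efflux with nitrate. Activity then points to a delivery problem.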